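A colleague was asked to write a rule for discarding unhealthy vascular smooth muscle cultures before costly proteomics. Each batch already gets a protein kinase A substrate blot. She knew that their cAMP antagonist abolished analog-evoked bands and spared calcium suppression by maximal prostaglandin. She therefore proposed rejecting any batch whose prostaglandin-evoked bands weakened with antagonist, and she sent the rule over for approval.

This rule would probably discard healthy batches. Calcium suppression can persist on one small, saturated kinase pool while total phosphorylation drops, so partial fading is the expected outcome. She should take cultures of independently confirmed viability, match prostaglandin and analog doses for band intensity, and calculate 1 − (gain over basal with antagonist)/(gain over basal without it). The acceptance range should allow nearly complete inhibition for the analog and partial inhibition for prostaglandin. Existing evidence is too thin to supply cutoffs, so those must come from her own replicate blots.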